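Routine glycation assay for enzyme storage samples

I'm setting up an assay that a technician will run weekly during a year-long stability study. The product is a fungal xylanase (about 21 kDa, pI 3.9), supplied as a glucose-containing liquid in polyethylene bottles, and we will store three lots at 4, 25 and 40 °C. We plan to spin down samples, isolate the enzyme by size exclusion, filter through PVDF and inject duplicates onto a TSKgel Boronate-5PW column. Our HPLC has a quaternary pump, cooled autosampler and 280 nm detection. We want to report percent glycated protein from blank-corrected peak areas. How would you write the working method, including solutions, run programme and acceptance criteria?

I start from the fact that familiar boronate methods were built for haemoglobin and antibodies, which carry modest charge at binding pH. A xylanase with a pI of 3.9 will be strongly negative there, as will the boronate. Can I assume that their buffers transfer? Salt might help glycated enzyme approach the ligand, but it could also change how much unglycated enzyme sticks, and charge arguments do not tell me which effect wins. Here I have to rely on what has been found experimentally: customary 250 mM ammonium acetate, or added magnesium, can retain unglycated acidic protein and inflate the result. Around 100 mM acetate alone keeps that background low while capturing most glycated protein. This is not established for every enzyme, but a bound peak in unstressed material that grows with salt would reveal it.

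I would write the method with 100 mM ammonium acetate, pH 8.6, and no other salts. After size exclusion has removed glucose, load for 6 minutes at 0.8 mL/min, elute for 10 in the same buffer with 400 mM sorbitol, clean for 5 with 100 mM acetic acid, and re-equilibrate. Qualify it once by lowering acetate against unstressed and stressed enzyme as far as repeatability permits, and by checking both fractions by intact mass.

Each week, report blank-corrected bound area over total area as apparent percent glycated, beside the unstressed value. Provisionally accept runs with duplicates within one percentage point, 90 to 110% recovery and a low, stable unstressed control.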